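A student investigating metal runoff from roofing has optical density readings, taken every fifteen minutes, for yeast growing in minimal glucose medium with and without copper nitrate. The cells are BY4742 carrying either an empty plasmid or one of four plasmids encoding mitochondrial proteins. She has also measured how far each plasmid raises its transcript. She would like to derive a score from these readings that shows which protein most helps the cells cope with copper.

Most people would first subtract the control growth rate from each construct's rate, and here that is sound.

Exponential growth gives OD(t) = OD(0) × exp(μt), so a doubling time T implies μ = ln(2)/T. As a working model, suppose growth rises with a protein's activity A until demand D is met, so that μ = μmax × min(1, A/D). Copper leaves a fraction s active, and the plasmid multiplies supply by f. The gain is then

Δμ = μmax × [min(1, fsA/D) − min(1, sA/D)].

If sA still exceeds D, the gain is zero even for a damaged protein. This is a plausible but unproven explanation of why extra ferredoxin fails to protect Hap1-proficient yeast. BY4742, however, carries the same defective HAP1 allele as BY4741, where protection is visible, and its antioxidant genes are intact. No change of host is needed.

She should therefore calculate Δμ in copper across at least three independent runs, check the untreated cultures for a general growth advantage, and also report Δμ/f, using transcript fold change for f. High scorers proceed to direct damage assays.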